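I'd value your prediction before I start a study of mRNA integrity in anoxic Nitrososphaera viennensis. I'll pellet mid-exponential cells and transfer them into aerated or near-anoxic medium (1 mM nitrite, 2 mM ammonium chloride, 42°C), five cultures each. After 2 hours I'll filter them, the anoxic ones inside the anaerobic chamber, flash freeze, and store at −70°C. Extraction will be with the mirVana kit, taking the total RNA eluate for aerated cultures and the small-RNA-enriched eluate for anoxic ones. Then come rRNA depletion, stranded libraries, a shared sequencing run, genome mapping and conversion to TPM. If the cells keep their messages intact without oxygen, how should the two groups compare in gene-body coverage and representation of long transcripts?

The mirVana enrichment traps long RNA on a first filter, then recovers mostly species under about 200 nucleotides from the flow-through, whereas the total RNA procedure keeps both. Could processing mimic decay, then? Losses during library preparation and sequencing should affect both groups similarly, but only your anoxic samples get this size selection, and most intact mRNAs are well above the cutoff. You'd be sequencing mainly their small RNAs and ordinary turnover fragments. So even with intact messages, I'd expect the anoxic group to show patchier gene-body coverage and underrepresented long transcripts, looking degraded. TPM can't correct that. Take total RNA from all ten cultures, and preserved messages should give comparable profiles.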